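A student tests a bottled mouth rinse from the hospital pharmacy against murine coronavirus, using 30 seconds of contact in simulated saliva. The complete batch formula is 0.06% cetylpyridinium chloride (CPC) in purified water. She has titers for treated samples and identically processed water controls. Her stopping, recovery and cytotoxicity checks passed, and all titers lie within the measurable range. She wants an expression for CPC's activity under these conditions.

A hasty correction for testing a finished product would overstate CPC's activity here. Products can understate their active when an excipient, such as benzoate, suppresses it. This bottle holds only CPC and water, so she has already tested the active alone.

Let N be the starting titer, r the fraction recovered, and s the fraction surviving CPC. The control titer is C = Nr, and the treated titer is T = Nrs. Dividing gives C/T = 1/s. The usual log reduction, log10(C/T), therefore measures CPC's activity under these conditions, and she can report it directly.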